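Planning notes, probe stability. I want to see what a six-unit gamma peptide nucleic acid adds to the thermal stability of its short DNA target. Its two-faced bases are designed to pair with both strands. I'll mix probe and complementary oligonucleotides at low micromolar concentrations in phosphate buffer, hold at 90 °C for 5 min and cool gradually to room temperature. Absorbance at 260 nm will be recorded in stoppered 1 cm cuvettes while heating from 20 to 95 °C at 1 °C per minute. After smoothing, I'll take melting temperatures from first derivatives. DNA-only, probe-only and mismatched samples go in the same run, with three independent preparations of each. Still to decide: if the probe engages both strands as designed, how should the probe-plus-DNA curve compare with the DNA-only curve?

The probe-plus-DNA curve should melt at a higher temperature than the DNA-only curve, with its first-derivative peak shifted upward. The size of the shift has to be measured.

Each two-faced base hydrogen-bonds to both DNA strands, and the preorganised, uncharged gamma backbone adds stacking without adding phosphate repulsion. If the complex comes apart cooperatively, I expect one main transition. Mismatched DNA should be stabilised less, and the probe-only curve will show whether any feature belongs to the probe itself.

Could heating outrun the strands and inflate the melting temperature? That would require equilibration to take minutes near the midpoint. Short oligonucleotides at low micromolar concentrations typically equilibrate there in seconds to tens of seconds, during which this ramp moves only a fraction of a degree. A three-strand complex may be somewhat slower, but with only six units and prior annealing, lag is unlikely to create or hide a clear shift. I'll keep 1 °C per minute and report the difference in melting temperature, with its spread across the three preparations.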